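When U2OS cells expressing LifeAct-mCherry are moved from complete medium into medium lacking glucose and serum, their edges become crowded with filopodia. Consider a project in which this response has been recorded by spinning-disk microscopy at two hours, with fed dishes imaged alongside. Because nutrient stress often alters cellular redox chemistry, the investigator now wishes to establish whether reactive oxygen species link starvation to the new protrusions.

Choose reagents by what they remove and what they produce. The familiar antioxidant propyl gallate, at 20 µM, actually increases filopodia number in starved U2OS cells. It probably acts like superoxide dismutase, turning external superoxide into H₂O₂, which enters cells and signals. Anyone expecting inhibition could wrongly dismiss oxidants.

The central test is two hours of starvation with and without 60 µg/mL catalase in the medium. From each independent experiment's mean counts, calculate:

Fraction inhibited = (starved − starved with catalase) / (starved − fed).

Next, incubate fed cells for two hours with and without 0.2 mM H₂O₂. If catalase suppresses induction and peroxide reproduces it, H₂O₂ mediation is supported. Since catalase remains outside cells, suppression implicates an extracellular pool, while a lack of suppression leaves intracellular oxidants possible.

Finally, apply propyl gallate to fed cells, starved cells and starved cells with catalase, keeping ethanol equal. An enhancement that catalase eliminates reinforces the case. The evidence is limited to one line at single doses, and the mechanism is inferred, so measure the enhancement in your own cultures.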